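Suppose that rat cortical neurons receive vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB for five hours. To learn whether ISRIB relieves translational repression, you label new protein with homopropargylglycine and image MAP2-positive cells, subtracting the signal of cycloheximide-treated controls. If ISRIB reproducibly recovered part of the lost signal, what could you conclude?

Background fluorescence is the obvious concern, but the cycloheximide subtraction removes signal that does not depend on protein synthesis.

A subtler matter is that only one branch of a response is being observed. That misleads when the branches respond differently and one is used to infer another. In these neurons, ISRIB can partly restore translation yet barely lower ATF4, which it suppresses in HEK293 cells and which a PERK inhibitor suppresses even in neurons. This separation is unexplained and reports differ, so any claim about ATF4 would need its own check.

The question here, however, concerns translation, and translation is what is measured, in identified neurons. Whether ATF4 falls or persists cannot change the answer. The ordinary reading holds without further experiments: ISRIB partly relieves the repression of neuronal protein synthesis under these conditions.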